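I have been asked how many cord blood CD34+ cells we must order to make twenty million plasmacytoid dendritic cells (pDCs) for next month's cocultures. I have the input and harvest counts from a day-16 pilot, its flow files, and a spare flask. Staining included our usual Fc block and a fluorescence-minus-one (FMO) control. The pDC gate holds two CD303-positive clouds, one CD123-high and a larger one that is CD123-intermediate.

These plots arise from antibody sticking to cells, whether through CD303 or something else. In CD34-derived cultures, CD123-intermediate cells can hold it nonspecifically, probably through the Fc receptor CD64, despite a conventional block. Our FMO lacks the antibody, so it cannot tell me. If those cells fill two-thirds of the gate falsely, I will order a third of what we need.

I will split the spare cells among no block, our usual block, purified human IgG, TruStain FcX, and IgG plus FcX. For a cyanine tandem, I will also try IgG plus monocyte blocker. I will start with 2.5 µL of each in 50 µL total, titrate the IgG, wait 15 minutes at room temperature, and stain without washing.

Among live, lineage-negative, CD11c-negative cells, I expect the combination to erase most intermediate CD303 signal while sparing CD123-high cells. The evidence is limited, so persistent signal will need a CLEC4C mRNA check on sorted cells.

My order is then twenty million × pilot input ÷ harvested CD123-high cells retaining CD303.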